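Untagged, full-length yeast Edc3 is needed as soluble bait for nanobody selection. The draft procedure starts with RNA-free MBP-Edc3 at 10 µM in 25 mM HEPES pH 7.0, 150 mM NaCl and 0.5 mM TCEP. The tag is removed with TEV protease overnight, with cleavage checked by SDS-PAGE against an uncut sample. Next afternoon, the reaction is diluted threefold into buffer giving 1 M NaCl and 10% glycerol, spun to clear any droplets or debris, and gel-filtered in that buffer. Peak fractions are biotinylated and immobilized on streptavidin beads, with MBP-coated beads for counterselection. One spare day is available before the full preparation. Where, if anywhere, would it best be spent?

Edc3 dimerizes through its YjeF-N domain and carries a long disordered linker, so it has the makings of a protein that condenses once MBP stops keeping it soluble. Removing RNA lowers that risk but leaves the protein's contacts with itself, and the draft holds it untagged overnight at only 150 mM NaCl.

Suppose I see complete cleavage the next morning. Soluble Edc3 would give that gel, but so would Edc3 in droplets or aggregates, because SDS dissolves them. The procedure then trusts salt, glycerol and dilution to about 3.3 µM to redissolve any droplets before the spin. If the contacts are not mainly electrostatic, or have hardened overnight, that spin could remove the bait.

I cannot infer from the domain structure which additive would work. The guidance here is empirical, and limited to how droplets look under a microscope: Edc3 can condense at submicromolar concentrations and withstand salt and glycerol, while arginine can dissolve it. Day-old condensates can need more arginine than fresh ones.

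I would give the day to a small arginine screen. Cleave aliquots at 10 µM and, within an hour of droplets appearing, add pH-adjusted arginine at exploratory levels of 0, 100, 250, 500 and 750 mM, keeping protein concentration equal. Run the drafted treatment beside them. Next afternoon, compare total and spun supernatant by SDS-PAGE, and adopt the lowest level that leaves Edc3 fully cut and nearly all soluble. Keep it in the column buffer, since removal can restart condensation, and use a biotinylation chemistry that tolerates free amines.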